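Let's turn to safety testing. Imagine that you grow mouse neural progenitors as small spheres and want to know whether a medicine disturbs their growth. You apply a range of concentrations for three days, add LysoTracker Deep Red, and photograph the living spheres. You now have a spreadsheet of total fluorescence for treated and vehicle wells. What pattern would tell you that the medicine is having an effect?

Many of you will say that the signal should rise, because stressed cells build up lysosomes. But think about where this dye goes. In spheroids it gathers in the living outer layers, so adding up the light mostly tells you how much viable tissue is there. A sphere that stops growing may get a little brighter per pixel, but its untreated neighbor has grown much larger. Relative to that neighbor, its total falls before anything has to die.

So divide by vehicle and fit a downward curve. If you see two steps, take an EC50 halfway down each, since the first may reflect lost growth and the second killing. To tell which is which, include a caspase probe. Small, intact and still bright, with little caspase signal, suggests arrest. Dim and caspase-positive suggests death.

Now, we are borrowing this reading from a narrow base of cancer models. Measure ATP in the same wells, and look for EC50 agreement within about twofold. Take particular care with longer exposures or medicines that accumulate in lysosomes.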